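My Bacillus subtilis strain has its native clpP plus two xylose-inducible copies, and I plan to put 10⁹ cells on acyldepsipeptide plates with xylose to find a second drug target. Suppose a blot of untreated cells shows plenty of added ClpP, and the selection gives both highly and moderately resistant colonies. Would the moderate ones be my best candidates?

Reading moderate resistance as a second target overlooks mutations in the added copies. In this system, one mutated copy suffices: native-copy mutants are highly resistant, and added-copy mutants are less so, though well above the parent. Expect roughly the single-copy frequency, around a thousand colonies from your plating.

Your untreated blot misleads because the drug induces native clpP, which then far outproduces both additions. Repeat it with and without xylose and drug. Then sequence all three copies and their promoters in both resistance classes before searching the rest of the genome.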